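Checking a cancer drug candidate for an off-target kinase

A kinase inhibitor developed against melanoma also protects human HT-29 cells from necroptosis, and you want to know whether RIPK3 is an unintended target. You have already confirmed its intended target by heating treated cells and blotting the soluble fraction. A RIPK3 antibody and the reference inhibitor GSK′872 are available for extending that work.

Endogenous human or mouse RIPK3 shows no detectable thermal shift in cells treated with GSK′872, although this inhibitor binds the purified kinase. Expect your reference curve to overlap with vehicle, which makes an unchanged curve for your drug uninformative.

Test recombinant human RIPK3 kinase domain instead. Titrate the drug threefold down from 30 µM in a SYPRO Orange melt, alongside 30 µM GSK′872. Confirm with an ADP-detection kinase assay, using 1 µM GSK′872. If the reference responds in both and your drug in neither, the drug probably spares this kinase domain.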